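**Lowering the expression of constitutively active receptors**

A system with capacity to spare can absorb a large loss and still give a nearly full response.

Bloodstream trypanosomes, which are single-celled parasites, keep their mitochondria charged with an enzyme that consumes ATP. They have so much of it that losing nine tenths can leave both growth and staining for charge unchanged.

In drug-treated prostate cancer cells, depleting the androgen receptor slows the gathering of RNA and protein into stress granules. Heavy chemical stress hides the delay, probably by overriding the receptor's contribution. The mechanisms differ, but both tests ask too little of the depleted component.

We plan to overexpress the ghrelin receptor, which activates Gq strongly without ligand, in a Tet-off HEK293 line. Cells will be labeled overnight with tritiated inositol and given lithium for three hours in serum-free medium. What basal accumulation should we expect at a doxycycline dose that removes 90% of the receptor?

This plan also reads a depletion through a response that may be near its limit. The receptor matches the surplus enzyme, and overexpression matches the heavy stress. Predicting 10% could therefore badly underestimate what remains. With no stimulus to dilute, expression is the variable to adjust.

The Gq-coupled receptor US28 retains about half its constitutive signal after such a cut, and can signal when undetectable by blot, probably because a little nearly saturates the pathway. Suspect a similar reserve here, and check:

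1. Test zero and 1–1000 pg/ml doxycycline.
2. Quantify receptor against a lysate dilution series.
3. Divide counts by total incorporated label, and subtract the value for receptor-negative cells. Fully repressed cells may still signal.
4. Plot remaining signal against remaining protein, and read off the value at 10%.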